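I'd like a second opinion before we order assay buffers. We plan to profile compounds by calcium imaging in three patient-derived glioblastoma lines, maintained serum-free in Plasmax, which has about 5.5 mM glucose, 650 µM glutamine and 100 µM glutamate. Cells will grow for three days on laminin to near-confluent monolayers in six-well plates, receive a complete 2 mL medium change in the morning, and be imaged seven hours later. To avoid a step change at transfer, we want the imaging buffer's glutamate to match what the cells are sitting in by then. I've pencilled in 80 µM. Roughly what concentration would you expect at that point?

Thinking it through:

The buffer has to match the medium after seven hours with cells, and 80 µM assumes that they barely alter it. Imaging would not expose a mistake, since vehicle and compound wells would all experience the same jump at transfer.

Which way would glutamate move? The familiar expectation is that glioma cells release it through cystine exchange. But that picture owes much to serum-grown lines in media rich in glutamine and cystine. Plasmax supplies less of both, and serum-free patient-derived cells can retain astrocyte-like features, including high-affinity glutamate transporters and glutamine synthetase. Net uptake seems more likely to me here.

Then I need to know whether uptake could dent the supply. Two millilitres at 100 µM contains only 200 nmol. A near-confluent well might hold one to two million cells, or roughly 0.3 mg of protein. Ending at 80 µM means removing 40 nmol in 420 minutes, about 0.3 nmol per minute per milligram. Removing nearly everything takes only about 1.5, which is well within the capacity of astrocyte-like cells. Because these transporters work efficiently at tens of micromolar, uptake would slow substantially only after most of the glutamate had gone.

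Glutamine breakdown should not refill the pool, since it is slow and mainly yields pyroglutamate. Cellular release could set a floor, and that may differ between lines. If the medium is depleted, moving cells into 80 µM could trigger calcium signals or desensitise receptors just before profiling.

I would expect roughly 10 µM, possibly low single digits, though results on glutamate depletion in such cultures differ between labs. I am moderately confident of substantial depletion and less sure of the exact figure. I would order glutamate-free buffer, measure glutamate in seven-hour spent medium from each line under these exact conditions, and supplement each buffer to match.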